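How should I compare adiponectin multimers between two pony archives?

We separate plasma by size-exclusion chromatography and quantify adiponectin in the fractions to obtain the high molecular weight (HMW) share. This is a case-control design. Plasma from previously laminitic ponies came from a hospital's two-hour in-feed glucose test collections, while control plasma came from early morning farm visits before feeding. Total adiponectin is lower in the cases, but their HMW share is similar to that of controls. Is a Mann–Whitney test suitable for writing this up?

It will be once both groups are represented by resting plasma. Within two hours of a glucose meal, HMW adiponectin can climb by something like 20–50% with little movement in the total. The HMW share therefore climbs as well, and a low resting share in your cases could be hidden. The change is in the blood before it reaches your column, so neither chromatography nor dividing by the total removes it.

Ask the hospital for the baseline tubes drawn just before the meal. Check that both groups had gone at least three hours without hay or concentrates, fractionate those tubes, and repeat the comparison with HMW and total values from the same sample.

You can also measure the distortion on your own system. For each case, subtract the baseline share from that day's two-hour share, and use a Wilcoxon signed-rank test on the differences.

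Without baseline tubes, bleed the cases again at rest or report that laminitis history and sampling conditions are inseparable. A timing covariate cannot help when every case was fed and every control was not.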